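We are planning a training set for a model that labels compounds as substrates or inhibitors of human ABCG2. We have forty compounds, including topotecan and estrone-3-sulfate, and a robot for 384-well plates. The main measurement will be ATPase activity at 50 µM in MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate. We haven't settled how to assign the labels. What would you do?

Best answer: You would be turning a change in rate into a fixed property of a molecule, although that change also depends on the protein's surroundings. A pump that burns fuel without a passenger has a pace of its own. Any passenger with a slower round trip drags the total down, and the quicker the unoccupied pump runs, the more passengers will fall into that group.

Nanodiscs give ABCG2 a quick unoccupied pace. The obvious rule, up for substrate and down for inhibitor, would therefore put some substrates in the wrong class, and your model would learn the error.

Your list already contains an example. Topotecan is transported and stimulates ABCG2 in liposomes, yet it depresses hydrolysis in these discs. Estrone-3-sulfate increases it in both, so the disc baseline is not a maximum. The bulkier drug probably slows closure of the transporter, but size is not a validated predictor, so don't correct labels by molecular weight.

Store each ATPase rate with its membrane system, and put drug-free, estrone-3-sulfate and known inhibitor wells on every plate. For compounds that lower the rate, run a concentration series and repeat in proteoliposomes. Assign substrate labels from direct, ATP-dependent transport of the compound itself, since competition with a labelled probe doesn't prove that it moves. Until then, mark anything that slows the discs as unresolved.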